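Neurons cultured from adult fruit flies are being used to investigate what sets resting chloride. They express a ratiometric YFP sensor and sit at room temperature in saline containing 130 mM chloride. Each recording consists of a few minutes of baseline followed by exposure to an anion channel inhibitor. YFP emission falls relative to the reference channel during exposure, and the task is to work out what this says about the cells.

Start with the sensor: both chloride and protons quench YFP. Choosing protons because an inhibitor is present assumes that chloride flux depends only on conductance. In fact, passive influx is proportional to g × (Vm − ECl), where g is chloride conductance, Vm is membrane potential and ECl is the reversal potential.

Setting the flux to zero and applying the Nernst equation, in millivolts, gives

[Cl]in = [Cl]out × 10^(Vm/59).

Conductance has dropped out. A partial block slows the approach to equilibrium, but voltage sets its level. At −60 mV that level is about 12.5 mM, and at −50 mV it is about 18.5 mM. An inhibitor that depolarizes can therefore raise chloride.

Each variable on the right supplies a test. Lower external chloride to about 8 mM with gluconate and reapply the inhibitor. Influx should cease, whereas a persisting signal suggests pH or optical interference. Check pH independently, since substitution can affect it. Then measure Vm and ECl through gramicidin patches, with and without inhibitor. Entry requires Vm > ECl.

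The derivation shows only possibility, and experimental support is sparse. Imaging under voltage clamp tests whether depolarization is responsible.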